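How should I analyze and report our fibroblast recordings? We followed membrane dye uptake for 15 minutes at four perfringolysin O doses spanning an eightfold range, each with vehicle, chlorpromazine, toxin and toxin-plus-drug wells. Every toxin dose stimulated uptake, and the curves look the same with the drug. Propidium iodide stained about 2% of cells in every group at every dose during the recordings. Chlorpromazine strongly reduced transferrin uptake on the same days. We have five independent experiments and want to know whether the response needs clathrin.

Most people would compare the normalized curves and take the lack of a difference to mean that the uptake is insensitive to chlorpromazine. For your data, that is the right approach.

Such a reading can mislead when an inhibitor and a toxin jointly injure cells, since signal associated with the injury may cover up a block. Your combined wells had the same low propidium iodide staining as all the others, during the recordings and across the dose range. Added damage therefore does not explain your result, and you can proceed with all four doses.

1. Divide every fluorescence trace by its own initial value to obtain F(t)/F(0).

2. Divide each normalized toxin trace by the normalized vehicle trace from that experiment. Divide each normalized toxin-plus-drug trace by the normalized chlorpromazine trace. These ratios, R(t), account for any effect of the drug on resting uptake.

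3. Calculate the area under R(t) over the 15 minutes. At each dose, take the difference between drug and vehicle pretreatment within each experiment. Report the mean difference and its confidence interval, using the five experiments as your replicates, so readers can see how large an effect you could have missed.

4. Show the transferrin and permeabilization data beside the curves. They establish that the drug was active and the cells were intact.

5. If the calculation agrees with your visual impression, state that chlorpromazine did not reduce toxin-stimulated membrane uptake in intact fibroblasts across an eightfold dose range.

That would be a sound negative result favoring a route that does not need clathrin. To make the broader claim of independence, add unrelated perturbations, such as potassium depletion and clathrin heavy chain knockdown, using your existing plate layout and verifying that each works. Keep the conclusion specific to the membrane that your dye labels, because the toxin itself may enter by another route.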